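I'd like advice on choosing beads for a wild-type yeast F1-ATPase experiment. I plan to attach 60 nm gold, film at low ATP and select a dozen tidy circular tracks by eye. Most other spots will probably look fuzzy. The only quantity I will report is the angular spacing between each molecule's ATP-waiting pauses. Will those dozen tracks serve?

A population speed taken hastily from such tracks would mislead. For this motor and probe, timing hand-chosen circles puts maximum speed about 20% below selecting and measuring beads by their power spectra. Your question, though, concerns where each molecule stops, and a clear orbit is what makes those positions readable.

Fit each orbit's center, convert the positions to angles and make an angle histogram for each molecule. The distances between its peaks give the pause spacing. Go ahead with your dozen tidy tracks.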